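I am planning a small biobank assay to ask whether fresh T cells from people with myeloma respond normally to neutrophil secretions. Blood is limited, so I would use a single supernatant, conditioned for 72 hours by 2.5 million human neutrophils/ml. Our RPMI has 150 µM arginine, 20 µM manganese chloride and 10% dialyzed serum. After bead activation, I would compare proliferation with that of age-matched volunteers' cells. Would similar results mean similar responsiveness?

Accepted answer: No, because both groups could simply be at the floor. Under those conditions, three days of arginase action depletes arginine enough to abolish proliferation. It also conceals a stimulatory effect. With arginase inhibited, the same supernatant boosts activated T cells, including those from people with myeloma.

Your most valuable addition is a second flask containing 1 mM nor-NOHA from the moment the neutrophils go in. Test both supernatants on every participant, alongside cell-free medium incubated with and without the drug. That last pair shows whether the inhibitor itself affects their cells.

Use plentiful volunteer cells first to try harvests at 30 minutes and 24, 48 and 72 hours. The first two normally enhance division without any inhibitor, even though arginase is quite active after one day, while the later two suppress it. An enzyme assay cannot choose the harvest for you. In that pilot, also verify that adding 500 to 1,000 µM arginine before conditioning prevents suppression. Then spend the patient cells on the 24-hour harvest, the 72-hour pair and their controls.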